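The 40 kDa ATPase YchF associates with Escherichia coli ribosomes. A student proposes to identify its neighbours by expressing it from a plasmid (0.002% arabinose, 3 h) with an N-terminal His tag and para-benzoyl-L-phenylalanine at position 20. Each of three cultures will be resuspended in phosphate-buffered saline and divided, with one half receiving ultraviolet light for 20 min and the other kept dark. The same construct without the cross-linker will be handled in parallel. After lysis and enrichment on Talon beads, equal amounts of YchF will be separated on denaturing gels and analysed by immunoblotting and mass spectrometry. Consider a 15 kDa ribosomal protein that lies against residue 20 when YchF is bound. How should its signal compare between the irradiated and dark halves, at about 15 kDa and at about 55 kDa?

Ultraviolet light activates the benzophenone group of para-benzoyl-L-phenylalanine, which inserts into C–H bonds within a few ångströms. A protein lying against residue 20 can thus become covalently joined to YchF. It is then captured on Talon through the His tag and stays attached in a denaturing gel, running at about 40 + 15 = 55 kDa.

Could the tag itself stick to ribosomes and create a false contact? Six histidines carry little charge at about pH 7.4, and the salt in phosphate-buffered saline screens weak electrostatic attraction. The tag is therefore very unlikely to redirect a protein that has its own ribosome-binding site, and it does not alter the prediction.

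Some ribosomal protein may also accompany YchF non-covalently or stick to the beads. This material is released by denaturation and runs at 15 kDa. Its recovery does not require light, and because cross-linking usually captures only a small fraction of the molecules, irradiation should deplete it little.

**At about 55 kDa, the ribosomal protein should be strongly enriched in the irradiated half** and at background in the dark half, coinciding with a light-dependent YchF band on the immunoblot. The construct lacking the cross-linker should show no such enrichment. **At about 15 kDa, its signal should be similar in the two halves**, or slightly lower after irradiation.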